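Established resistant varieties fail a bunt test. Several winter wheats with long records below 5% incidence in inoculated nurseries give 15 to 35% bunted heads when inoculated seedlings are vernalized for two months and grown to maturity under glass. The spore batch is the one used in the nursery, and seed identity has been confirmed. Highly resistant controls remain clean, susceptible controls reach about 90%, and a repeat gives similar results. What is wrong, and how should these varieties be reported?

Most likely nothing is wrong with the varieties, and the mistake would be applying a nursery cutoff under glass. Some bunt resistances that hold in the field give way after long vernalization and indoor growth, while others stay fully effective, so the controls can look normal. Prolonged cold probably helps the fungus reach the growing point, though the cause isn't certain. The controls, shared spores and repeat make a technical error or new race unlikely.

Report them as resistant in the field, with intermediate infection under glass and possibly environment-sensitive resistance. Give both sets of percentages, with the method, spore source, sample sizes and control results. Downgrade them only if they repeatedly exceed 10% bunted heads in autumn-sown nurseries.

If the test needs to predict field performance, I would do the following.

1. Include two or three of these varieties as standards to show how severe each run is. Don't derive a new cutoff or correction factor from them, because resistance genes respond differently.
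2. Compare your method with dusting seed at the nursery dose and germinating it in soil at 5 to 10°C. Try a lower dose and six to seven weeks of vernalization too, provided the plants still head.
3. Count infected plants as well as heads, since pot plants with few tillers can lack the healthy heads that dilute field scores.

Choose conditions that match the field verdicts line by line with the same spores, while keeping susceptible controls above about 70%. A similar ranking can still hide wrong rejections. Until the verdicts match, use the glasshouse for rough ranking and identifying strong resistance, and send entries that fail only indoors to the nursery.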